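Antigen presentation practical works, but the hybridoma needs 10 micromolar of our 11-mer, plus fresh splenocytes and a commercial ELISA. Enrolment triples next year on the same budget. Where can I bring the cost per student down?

I'd start with the peptide and the ELISA, but price one run first, because the ELISA is often the bigger bill. At 10 micromolar, an 11-mer is about 13 micrograms per mL, so a 200 microlitre well uses under 3 micrograms and 10 mg covers over 3,000 wells. One bulk synthesis at about 90% purity, stored dry at minus 20, should last years. Most peptide waste comes from oversized student aliquots.

Assuming you measure IL-2, replace precoated kits with a matched antibody pair and coat your own plates, typically at 1 to 2 micrograms per mL overnight. Half-area plates with 25 to 50 microlitres per well roughly halve antibody use again. Have students work in pairs, with duplicates of four peptide doses plus no-peptide and positive controls, and share one standard curve per plate. CTLL-2 cells with resazurin are cheaper in reagents, but fussy enough that I'd only use them if someone already grows them.

Next, replace the splenocytes with a B cell line carrying the right MHC, such as A20 for H-2d or LK35.2 for H-2d and H-2k. Start with 50,000 each of presenting cells and hybridoma cells per well overnight. If you want primary cells, one spleen gives 50 to 100 million, enough for a few hundred wells, and colleagues may have spare spleens of the right strain. Frozen batches usually present peptide adequately.

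It's also worth retitrating from 0.1 to 30 micromolar with the new presenting cells, since you may need less. If sensitivity has slipped over time, thaw an early hybridoma vial or subclone it. For class II, an 11-mer leaves little flank, and extending it to include four native residues before the nine-residue core can make some epitopes severalfold more potent. If peptide is still a real cost, titrate that version against the 11-mer before ordering in bulk, but otherwise the saving may not repay the testing.

Pilot the cheaper version alongside the current one before term, and freeze its supernatants so that groups whose cultures fail still have something to assay.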